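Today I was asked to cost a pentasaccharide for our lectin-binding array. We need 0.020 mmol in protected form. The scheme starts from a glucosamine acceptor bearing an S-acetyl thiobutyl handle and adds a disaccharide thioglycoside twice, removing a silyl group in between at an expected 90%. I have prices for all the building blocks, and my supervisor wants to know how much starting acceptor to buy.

The handle travels through both couplings, so each acceptor is a thioester. If I cost this as ordinary premixed glycosylations, I may be funding two steps that barely work, probably because the promoter also reacts at that sulfur.

The estimate must therefore require donor preactivation both times. The donor sits alone over sieves in dry dichloromethane at −78 °C and receives AgOTf (3 equivalents), then p-TolSCl (strictly 1.0). Once TLC confirms its consumption, the sulfenyl reagent should be spent, and 0.9 equivalent of acceptor can follow. An hour's warming to −20 °C and a diisopropylethylamine quench at completion finish the step.

Although yields near 70% are achievable, I will allow 50% per coupling. The purchase is then 0.020/(0.50 × 0.90 × 0.50), or about 0.089 mmol, plus a test portion.

How widely thioester linkers misbehave is not well established. I will mark the quote provisional until a small coupling gives an isolated yield, the expected mass, and a surviving S-acetyl peak around 2.3 ppm.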